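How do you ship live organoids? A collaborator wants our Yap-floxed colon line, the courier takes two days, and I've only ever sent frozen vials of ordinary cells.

Two days is usually fine for live colon organoids. I'd send them embedded in Matrigel, in a tube full of medium, at ambient temperature.

- Passage two or three days beforehand so they travel small and healthy.
- Set 50 to 100 µL of Matrigel containing a few hundred organoids in each of two or three screw-cap cryovials, for 15 minutes at 37°C.
- Fill almost completely with complete medium, including fresh Wnt and 10 µM Y-27632, to limit sloshing.
- Seal, bag with absorbent material, and pack in an insulated box with room-temperature gel packs. Avoid ice, which softens Matrigel.
- Ship on Monday or Tuesday, with the MTA and any GMO or import paperwork settled.
- On arrival, have them recover the organoids in cold medium, spin at 200 to 300 g for five minutes, and re-embed, keeping Y-27632 for two days.

Send your medium recipe ahead, along with passage number, mycoplasma status and whether the line carries Cre.

Frozen vials also work, and are better if customs delays or extreme weather are likely. Freeze fragments from one or two wells per vial slowly in medium with 10% DMSO, then ship on five days' worth of dry ice. Either way, keep your culture going until they've passaged theirs.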